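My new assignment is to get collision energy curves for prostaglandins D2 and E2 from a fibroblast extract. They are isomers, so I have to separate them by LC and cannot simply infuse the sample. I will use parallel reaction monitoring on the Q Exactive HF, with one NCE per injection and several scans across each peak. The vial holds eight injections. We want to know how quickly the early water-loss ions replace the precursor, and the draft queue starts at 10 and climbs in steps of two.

I must spend the first three injections on NCE 10, 18 and 20, and look at them before queuing the rest. Lipid mediator ion proportions on the HF often stay constant until about 18, and putting a column in front changes nothing in the collision cell. The draft could use five injections on one spectrum. Being fragile does not exempt prostaglandins.

I will extract ions within 5 ppm, divide by each scan's summed intensity, and estimate scatter from the scans across each peak. If 10 matches 18 and change begins by 20, the remaining injections go to 22, 24, 27, 32 and 40. A difference between 10 and 18 would justify intermediate settings, while agreement across all three would send me higher. The evidence for 18 is narrow, so my own scans decide.

For fitting, I will drop anything below the edge and make no predictions there. If a water-loss ion already outweighs the precursor in the flat region, I will record their crossover as unresolved.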